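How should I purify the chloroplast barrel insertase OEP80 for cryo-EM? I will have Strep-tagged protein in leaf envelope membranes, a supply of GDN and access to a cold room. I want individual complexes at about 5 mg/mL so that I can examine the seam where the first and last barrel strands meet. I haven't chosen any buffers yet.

Think about what that seam can touch once the membrane is gone. Unpaired strand edges readily bind other edges, and detergent lets molecules approach from any direction. The related fungal mitochondrial insertase ends up in inverted dimers with its seams open. I can only suspect this for OEP80, but it would cost you particles or give a misleading view of the seam.

Pilot the purification with and without 200 mM arginine, checking the pH. Keep it present from solubilization through affinity elution, and drop it for size exclusion. That favours monomers of the fungal complex, probably because stray contacts weaken.

For more candidates, heat purified protein with additives from 20 to 95 °C at 1 °C per minute, beside buffer and water controls, following aggregation and unfolding. Test hits from extraction onward, and take the lowest dose giving mostly single complexes on blue-native PAGE after concentration.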